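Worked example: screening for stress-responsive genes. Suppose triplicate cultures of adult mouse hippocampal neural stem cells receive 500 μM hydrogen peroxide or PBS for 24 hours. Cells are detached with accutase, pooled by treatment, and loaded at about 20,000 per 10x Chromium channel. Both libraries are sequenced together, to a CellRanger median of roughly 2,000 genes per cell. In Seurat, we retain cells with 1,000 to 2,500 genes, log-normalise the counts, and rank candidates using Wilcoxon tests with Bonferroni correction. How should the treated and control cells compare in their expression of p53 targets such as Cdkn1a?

Hydrogen peroxide damages DNA, which stabilises p53 and induces its targets. Although the peroxide is consumed early, the resulting arrest programme commonly persists at 24 hours. Log-normalisation then expresses each transcript relative to the cell's total counts.

The 2,500-gene ceiling is close to the median of 2,000, so it will remove many valid cells, perhaps a quarter or more as a rough guess. Could that hide the response? It would have to remove nearly all the responding cells. However, the whole culture is exposed, Cdkn1a induction is typically severalfold and occurs across cells of differing RNA content, and the window keeps the middle of the distribution. Filtering may shift fold changes and reorder marginal candidates, but it should not erase this difference.

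Treated cells should therefore show clearly higher Cdkn1a, in both average expression and the fraction of cells with detectable transcript. Other p53 targets, such as Mdm2, Ccng1 and Trp53inp1, should tend to rise with it, and Cdkn1a should rank among the strong upregulated candidates.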